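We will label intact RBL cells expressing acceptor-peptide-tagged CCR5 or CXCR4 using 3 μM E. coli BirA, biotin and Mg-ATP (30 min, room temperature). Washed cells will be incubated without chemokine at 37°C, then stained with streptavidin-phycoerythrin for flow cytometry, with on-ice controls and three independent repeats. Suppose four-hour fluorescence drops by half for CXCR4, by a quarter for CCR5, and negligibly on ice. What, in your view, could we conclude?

BirA cannot enter intact cells, so it marks the receptors exposed during labelling. Streptavidin added after the chase detects the members of that cohort that are then at the surface, including any that have recycled. Newly made receptors remain invisible.

Loss of the label itself could mimic uptake, and the ice control would not exclude it, since cold also slows enzymes. However, the biotin is attached by a stable amide bond, and serum biotinidase acts mainly on biocytin and small peptides. Both receptors also carry the same tag, so a shared loss of label would not readily explain the difference. Shedding would require substantial receptor-specific cleavage, which nothing here suggests.

Cell division also dilutes the label. Assuming a doubling time of roughly a day, four hours would cost about 10% of the signal. That could account for part of the CCR5 decline, but not all of it, nor the gap between the receptors.

The results would support temperature-dependent loss of both receptors from the surface without added chemokine, most plausibly through constitutive internalization, with greater net loss for CXCR4 (about 50% versus 25% in four hours). These figures describe the labelled cohort after any recycling, so they do not give endocytic rate constants or demonstrate degradation or a fall in total surface receptor.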